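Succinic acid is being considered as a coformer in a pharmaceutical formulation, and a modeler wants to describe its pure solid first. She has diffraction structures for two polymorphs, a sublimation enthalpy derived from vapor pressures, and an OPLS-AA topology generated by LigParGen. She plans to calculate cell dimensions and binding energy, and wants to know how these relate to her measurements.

Sublimation takes molecules from an ordered crystal into the gas. Its enthalpy therefore approximates the magnitude of E(crystal)/N − E(isolated molecule), using mean potential energies and N molecules. However, an amorphous solid also contains many hydrogen bonds and can give a similar number. Minimized cell dimensions cannot resolve the ambiguity, because minimization crosses no barriers. It follows that order must be established separately, at temperature.

Nor can order be inferred from the name OPLS-AA. LigParGen replaces tabulated charges with calculated ones, effectively creating another force field. Its stronger charges seem to be why urea collapses to a dense amorphous state. Whether succinic acid does likewise has to be tested.

She should compare the charges on hydrogen-bonding atoms, then simulate both versions for at least 10 ns at ambient temperature and pressure, using about five cells along each independently scaled axis. Disordered molecules that neither travel nor turn signal amorphization. Only retained packing justifies the energy comparison. Repeating from the second polymorph and at higher temperatures probes trapping, and solution density, radial distribution functions and diffusion in one water model complete the assessment.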